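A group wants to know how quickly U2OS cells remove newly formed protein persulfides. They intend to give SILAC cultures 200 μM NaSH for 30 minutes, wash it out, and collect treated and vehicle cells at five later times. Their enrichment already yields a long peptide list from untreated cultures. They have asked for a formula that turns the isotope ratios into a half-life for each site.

The formula follows from what produces each signal.

1. Cells are quenched with trichloroacetic acid, labeled with iodoacetyl-biotin under denaturing conditions, mixed, and digested. After streptavidin capture, TCEP releases persulfide peptides for iodoacetamide alkylation. Each cysteine peptide's intensity therefore reflects protein amount times the fraction persulfidated.
2. Let b be the baseline fraction, d(t) the donor-induced excess, and m the mixing ratio. If protein abundance is steady, the treated-to-vehicle ratio is m × (b + d(t))/b.
3. Estimate m from the median ratio of non-cysteine peptides in the unenriched input, since the eluate median contains the response. Dividing gives R(t) = 1 + d(t)/b.
4. Assuming first-order removal, R(t) − 1 = (R(0) − 1) × exp(−kt), and the half-life is ln(2)/k.
5. If d(0) is zero, R stays at one for every k. Baseline persulfides still fill the peptide list, but any fitted half-life describes noise.

That last case decides the design. Sulfide cannot directly modify reduced thiols, and a brief NaSH pulse can leave almost every site unchanged where polysulfide or hours of GYY4137 raises most. Laboratories differ here. Sulfide salts can raise total persulfidation in other cells over 1 to 24 hours, and the explanation is untested, so R(0) must be measured.

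6. Before the time course, pilot NaSH and 200 μM Na₂S₄ for 30 minutes, each against vehicle, in four label-swapped replicates.
7. Keep cysteine peptides quantified in at least three. Require R(0) ≥ 1.3 and p ≤ 0.05 in a one-sample t-test of log ratios, and distrust scattered hits that fail multiple-testing correction.
8. If NaSH works, fit its responding sites. If only Na₂S₄ works, load with that and report recovery from polysulfide, or pilot other sulfide exposures. If neither works, troubleshoot reagents, enrichment, and normalization before fitting anything.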